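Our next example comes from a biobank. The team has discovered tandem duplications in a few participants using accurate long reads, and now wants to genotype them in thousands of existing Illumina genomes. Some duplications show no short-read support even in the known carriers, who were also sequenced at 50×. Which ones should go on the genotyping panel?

You might discard all the unsupported ones as indistinguishable from the reference. For most, that reason would be wrong, because the junction is distinctive and correctly sequenced reads are scarce. Keep them all, however, and you risk labelling carriers as noncarriers.

So assess each site in a known carrier. Assemble the duplicated haplotype and verify it against spanning long reads, as any error corrupts what follows. Cut out every read-length window over a breakpoint, and compute the fraction that scores higher against a reference containing just that duplication than against the standard one. Then align the carrier's short reads to the assembled allele and count exact matches across the junction, comparing with well-supported duplications.

Below 0.3, junction reads will tell you little. At 0.5 or more with ample exact matches, you have a panel candidate, once you have checked alignment and calling thresholds. At 0.5 or more with fewer than five, flag probable poor sequencing, and treat absent junction reads as an unknown genotype. Evidence beyond isolated variants and a few Illumina setups is thin, so repeat this for each chemistry in the biobank.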